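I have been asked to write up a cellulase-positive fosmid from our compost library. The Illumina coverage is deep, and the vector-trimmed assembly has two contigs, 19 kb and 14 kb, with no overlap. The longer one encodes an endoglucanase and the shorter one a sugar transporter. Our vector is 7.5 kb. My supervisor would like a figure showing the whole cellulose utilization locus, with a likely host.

Identical vector copies collapse into one in a short-read assembly, so these files would look the same whether I had one broken insert or a circle running vector, first insert, vector, second insert. In the latter case, the enzyme and transporter could belong to different compost organisms.

Does the ordinary 33 kb total help me? It makes 40.5 kb with one backbone and 48 kb with two. Lambda packages about 38 to 52 kb, so both remain possible.

I will look in the untrimmed reads to see whether two contig ends meet vector or all four do. That is only a clue from geometry, and mixed clones would also give four. What I really need is long reads from a restreaked colony, assembled with the vector left in, including reads that cross each whole backbone into unique DNA on either side. An enzyme cutting only once per backbone should then confirm the map, giving one fragment or two.

I will draw a single locus only if sequence joins the contigs without vector. For now, they get separate panels, separate host assignments and a caption saying their linkage is unknown.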